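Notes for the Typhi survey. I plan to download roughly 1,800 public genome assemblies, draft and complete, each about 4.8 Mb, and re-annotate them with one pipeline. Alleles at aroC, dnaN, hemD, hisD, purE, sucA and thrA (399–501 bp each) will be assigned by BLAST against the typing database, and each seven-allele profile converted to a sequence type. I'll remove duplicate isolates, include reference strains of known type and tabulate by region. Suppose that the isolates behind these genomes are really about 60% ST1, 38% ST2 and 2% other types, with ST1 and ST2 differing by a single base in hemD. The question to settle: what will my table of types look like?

Some of these assemblies are drafts, so a contig break could cut through a typing locus. Since ST1 and ST2 differ at just one base, a truncated hemD might match both equally well. How often would that happen?

The seven fragments total about 3.3 kb, or roughly 0.07% of the genome. A draft with 50 to 100 breaks placed at random would have a locus interrupted roughly 3 to 7% of the time, and hemD itself about 1% of the time or less. The real rate should be well below that, because assemblies break mainly at repeats such as rRNA operons and insertion sequences, while these are single-copy housekeeping genes that assemble readily. Complete genomes lower the rate further.

Ordinary allele calling requires an exact, full-length match, so the occasional broken locus leaves a genome unassigned. There is also no reason for the hemD substitution to make one type assemble worse than the other. Losing a few genomes will trim both counts while leaving their ratio essentially unchanged.

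My table should therefore show about 60% ST1, 38% ST2 and 2% other types. For 1,800 genomes, that is roughly 1,080, 680 and 40, reduced by duplicate removal and a small untyped remainder. BLAST will readily resolve the single-base difference, and the reference strains should return their known types. Individual regions may have different mixes, but ST1 and ST2 together will account for about 98% of the typed collection.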